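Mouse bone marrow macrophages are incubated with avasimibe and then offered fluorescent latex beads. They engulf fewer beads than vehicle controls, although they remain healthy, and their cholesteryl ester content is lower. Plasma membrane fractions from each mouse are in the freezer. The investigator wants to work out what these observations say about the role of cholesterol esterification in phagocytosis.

The customary inference links fewer esters to less engulfment, but assumes avasimibe affects one enzyme. In activated human T cells it also suppresses glucosylceramide synthase, and macrophages need checking. A slower synthase leaves less hexosylceramide, H, and possibly more ceramide, C. Membrane recovery, r, scales both, so rH/rC = H/C. Therefore, treated H/C divided by control H/C, if below one across mice, suggests suppression. Assigning cause requires blocking each pathway separately. Repeat the assay with pactimibe at equal ester depletion and with synthase-selective eliglustat, since D-PDMP has additional targets. Favour esterification if only pactimibe reduces uptake, with H and C unchanged.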